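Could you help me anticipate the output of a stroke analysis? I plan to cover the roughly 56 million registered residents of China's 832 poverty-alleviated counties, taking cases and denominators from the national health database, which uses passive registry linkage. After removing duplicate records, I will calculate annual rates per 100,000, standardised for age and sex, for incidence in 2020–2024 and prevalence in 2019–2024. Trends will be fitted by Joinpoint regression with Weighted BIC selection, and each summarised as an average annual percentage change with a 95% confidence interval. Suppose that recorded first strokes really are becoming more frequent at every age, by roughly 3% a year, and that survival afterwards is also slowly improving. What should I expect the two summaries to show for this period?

Joinpoint fits straight lines to the logarithm of the rates and averages their slopes. With only five or six annual values, the default settings allow no joinpoints, so each average annual percentage change will simply reflect one fitted slope. Your population should yield very roughly 100,000 or more first strokes a year, making sampling error only about 0.3% per rate.

Could an odd final year overturn so short a series? In a five-point fit, a 5% aberration in 2024 moves the slope by about one percentage point, and erasing a 3% trend would take a shortfall of about 14%. That is far beyond counting noise, and nothing in the steady rise you describe would produce it.

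You should therefore expect incidence to show about +3% a year. Standardisation will preserve that increase because it occurs at every age. If the rates scatter around the line by about 1%, the 95% confidence interval will be roughly 2% to 4%.

Prevalence should also show a positive annual change, probably with an interval excluding zero, since more people are entering the pool of survivors and staying in it longer. Better survival pushes its growth upwards, but whether it exceeds 3% depends on how far new cases already outnumbered deaths among survivors in 2019. Both summaries should show a rising recorded stroke burden over these years.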